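A finely wiggling free energy curve looks like newly resolved molecular detail. But when the fit's noise level is pinned at sampling error, it has no allowance for the model's own imperfections, so it bends the curve to chase them.

A large rate constant for pollutant uptake by plastic can deceive too. A single exponential forced through zero can accommodate an early burst only by speeding up the whole process. Each fit pays for a rigid assumption with a parameter that somebody wanted to interpret.

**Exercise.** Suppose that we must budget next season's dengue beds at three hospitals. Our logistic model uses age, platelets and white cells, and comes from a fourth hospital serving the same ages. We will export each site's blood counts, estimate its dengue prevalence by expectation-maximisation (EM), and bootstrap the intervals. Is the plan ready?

**Solution.** Ask what the calculation is forbidden to change, because mismatch there must surface somewhere else. EM holds the scores of cases and non-cases to their training distributions, just as the noise and intercept were held. Prevalence, like the wiggles and the rate, probably takes up the difference. If the groups' mean scores lie 0.3 apart, an unrelated shift of 0.03 mimics ten percentage points. With dengue, EM tends to run high, so beds could be misallocated, and bootstrapping won't expose the bias.

The plan isn't ready. Noise and intercepts can be freed using existing data, but unlabelled scores cannot reliably separate site differences from prevalence. Even plain averaging, though typically less biased, is erratic. Base each budget on recent, representative laboratory diagnoses, or test about 400 random eligible patients per hospital for ±5 percentage points.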